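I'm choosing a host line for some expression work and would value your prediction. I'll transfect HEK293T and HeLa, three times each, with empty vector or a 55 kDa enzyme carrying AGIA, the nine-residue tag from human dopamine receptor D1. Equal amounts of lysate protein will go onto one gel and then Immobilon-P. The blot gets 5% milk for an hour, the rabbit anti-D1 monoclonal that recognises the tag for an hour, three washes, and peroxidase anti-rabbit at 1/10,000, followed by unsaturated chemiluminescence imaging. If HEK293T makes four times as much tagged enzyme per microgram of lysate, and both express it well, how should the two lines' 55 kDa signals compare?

The HEK293T band should be roughly four times as strong as the HeLa band. You're loading equal protein, the tag is identical in both lines, and the samples share a gel, transfer, antibody incubation and exposure. With good expression and unsaturated imaging, the signal should follow the amount of tagged enzyme reasonably closely.

The one thing that gives me pause is that this is really an antibody against human D1, and both hosts are human. The receptor's polypeptide is about 50 kDa, and it runs higher when glycosylated, so it could land near your enzyme. Could it distort the comparison? An equal background in both lines would pull the ratio towards one, but even to bring fourfold down to threefold, it would have to be half as strong as the tagged band in HeLa. That would take a lot of receptor. D1 is mainly found in particular neurons and a few specialised peripheral tissues, and neither of these lines makes an appreciable amount. Indeed, people who want to study D1 in HEK293 cells normally have to transfect it in. Any trace would be tiny beside a well-expressed enzyme.

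As for an unrelated protein binding the antibody, it would need to be abundant, resemble the epitope and run at the same position. That's an unlikely combination with a monoclonal on a blocked, washed membrane. Your empty-vector lanes show the endogenous contribution directly, and I expect them to be essentially blank at 55 kDa at the exposure you'll need.

So you should see a clear band in each line given the enzyme construct, with densitometry averaging around 4:1 and the usual scatter among your three transfections. On yield per microgram of lysate, HEK293T would be your host.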